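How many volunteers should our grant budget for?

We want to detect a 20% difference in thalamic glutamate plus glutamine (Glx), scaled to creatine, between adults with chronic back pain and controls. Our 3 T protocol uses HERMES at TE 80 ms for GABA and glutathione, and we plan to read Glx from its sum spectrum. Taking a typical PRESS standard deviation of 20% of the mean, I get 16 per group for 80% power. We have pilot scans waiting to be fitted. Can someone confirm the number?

Best answer: Borrowing a PRESS variance is common, but it could leave you with a small fraction of the people you need. Adult Glx from the sum usually has a higher coefficient of variation (CV = SD/mean) than Glx from either PRESS or the GABA difference spectrum. Avoiding subtraction does not protect it, and the difference spectrum uses every transient too.

For 80% power at two-sided α = 0.05, allow about 16 × (CV/d)² per group, where d is the percentage difference. With d = 20, round thalamic planning values give these numbers.

| Source | Assumed CV | Per group |
|---|---|---|
| Short-TE PRESS | 20% | 16 |
| Difference | 35% | 49 |
| Sum | 55% | 121 |

Extra recruitment still won't make the measures equivalent. Neither HERMES estimate reliably ranks people as PRESS does, and rescaling changes neither rank nor CV.

1. Budget for short-TE PRESS in the same voxel as your primary outcome. This matters most.
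2. If that is impossible, label Glx exploratory. Prespecify the difference estimate, keep the sum as a sensitivity analysis and never pool them. Lower scatter does not prove accuracy.
3. Fit your pilot blind to group. For each measure and scanner, calculate the CV and the correlation with linewidth, which can influence sum Glx. Review frequency drift, since it alters co-editing in the difference spectrum.
4. Recalculate recruitment from your own CV, allowing for exclusions. My figures apply to Siemens scanners with Osprey, and evidence elsewhere is mixed.
5. Plan to compare spectral quality between groups and adjust for linewidth and scanner.
6. Before replacing PRESS, require a consistency intraclass correlation above about 0.75 in paired scans. Also calculate a Spearman correlation controlling for linewidth, and regress the paired percentage difference on the pair mean. A slope suggests proportional bias.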